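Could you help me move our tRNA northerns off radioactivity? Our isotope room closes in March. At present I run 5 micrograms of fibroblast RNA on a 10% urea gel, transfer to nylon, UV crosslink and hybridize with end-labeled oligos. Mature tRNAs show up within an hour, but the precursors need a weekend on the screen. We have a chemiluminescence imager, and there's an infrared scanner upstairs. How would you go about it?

I'd use biotinylated oligos with streptavidin-HRP on your chemiluminescence imager, keeping the same gel. Mature tRNAs should be easy, so concentrate on the precursors.

- Load 10 to 15 micrograms and transfer to positively charged nylon.
- Order probes biotinylated at both ends, directed at introns, leaders or trailers so mature tRNA doesn't swamp the signal.
- Hybridize overnight at your usual temperature, starting around 1 to 5 nM probe, and wash as before.
- Use a nucleic acid detection kit's blocker, since milk contains biotin, then a high-sensitivity substrate with exposures of 1 to 20 minutes.

If precursors are faint, pool nonoverlapping probes or try LNA substitutions. EDC crosslinking is also worth comparing, although it helps most with shorter RNAs. If background is the limit, switch to DIG probes with alkaline phosphatase and CDP-Star, which glows for hours.

The infrared scanner is better for quantifying mature tRNAs, because directly labeled oligos give a wide linear range and allow U6 or 5S in a second channel. It may miss your weakest precursors, for which RT-qPCR is the fallback.

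Before March, run duplicate blots against phosphorus-32 with 1, 5 and 15 micrograms of the same RNA, and save aliquots as a reference. Always probe precursors first, because mature signal is hard to strip completely.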